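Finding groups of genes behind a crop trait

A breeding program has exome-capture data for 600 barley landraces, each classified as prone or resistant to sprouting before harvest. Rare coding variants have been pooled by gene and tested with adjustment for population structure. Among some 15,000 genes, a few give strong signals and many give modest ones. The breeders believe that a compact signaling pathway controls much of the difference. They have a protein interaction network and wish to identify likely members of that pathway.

In a panel of this size, many causal genes rank well without attaining significance. HotNet2 can help distinguish them from noise by their connections. Although it diffuses scores, called heat, through the network, unheated genes rarely acquire enough to be reported. The outcome therefore depends chiefly on the starting list, which is built and analyzed in five steps.

1. Arrange the m p-values in increasing order. At each rank j, calculate m × p(j)/j. A gene's q-value is the smallest such quantity at its own rank or any later one.
2. Shortlist every network gene whose q-value is under 0.5.
3. Should the shortlist hold fewer than 20 genes, replace it with the 20 highest-ranking network genes. This is ordinarily necessary and is no reason to abandon the analysis.
4. Supply a heat of −log p for shortlisted genes and zero for the rest.
5. Record the subnetworks at each of the four values of the edge threshold δ, noting which members persist. No established rule favors one value.

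The familiar alternatives fail in different ways. A conventional false discovery rate of 0.05 excludes the very genes that connectivity might have supported, and a list shorter than 20 may prevent execution. An inflection in the local false discovery rate curve is an unstable boundary, which either loses true genes or floods the result with false ones. A round allowance of 50 or 100 introduces many null genes, some of them neighbors by accident, so that causal genes may become a minority of those reported.

Even with a suitable list, roughly half the output may be false in a panel of only a couple of hundred. Each candidate needs individual scrutiny, and strong genes without connections must be reported separately.

The rule derives from simulated human exomes, and its transfer to crops is an assumption. Permuting phenotypes within ancestry groups and repeating every stage provides a check. Highly polygenic traits may require longer lists, and little is gained if the network fails to connect the causal genes.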